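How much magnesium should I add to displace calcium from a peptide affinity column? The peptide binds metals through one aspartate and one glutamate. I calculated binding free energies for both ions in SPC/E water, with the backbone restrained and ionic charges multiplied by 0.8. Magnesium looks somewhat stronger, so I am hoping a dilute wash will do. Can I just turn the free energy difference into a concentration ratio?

First calibrate a separate charge factor for each ion against acetate. Using 0.8 throughout can weaken Ca²⁺ binding while leaving Mg²⁺ about right. At one carboxylate, expect a false magnesium advantage near 3 kJ/mol, enough to make a wash about three times too dilute. You cannot simply double that correction for two residues.

1. Build neutral acetate boxes, scaling both ion and partner by 0.80 for magnesium and 0.85 for calcium.

2. Run well-tempered metadynamics on the distance to each carboxyl carbon and on water coordination, because the ions shed water slowly. Choose switching radii that give bulk coordination numbers of six for Mg²⁺ and seven for Ca²⁺.

3. Evaluate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Here Pb/Pu is the reweighted bound-to-unbound ratio and Vu is the accessible unbound volume. For charge z at low ionic strength I, use log₁₀γ ≈ −0.52z²√I.

4. Define binding as an ion–carbon distance under 0.4 nm, then test other cutoffs, since experiments may include solvent-shared pairs.

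5. Retune until magnesium falls within −7.3 to −3.4 kJ/mol and calcium within −6.8 to −2.5, the experimental ranges. Confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively.

6. Simulate the peptide with those factors and list its selectivity alongside acetate's. Only a clear excess belongs to the site itself.

7. Try a second restrained conformation, because carboxylate spacing can affect the two ions differently.

Now take ΔΔG° = ΔG°(Mg) − ΔG°(Ca). Equal occupancy requires a free Mg²⁺/Ca²⁺ ratio of about exp(ΔΔG°/RT), and ten times that gives roughly ten bound magnesium ions per bound calcium.

Treat this as a starting concentration. The acetate ranges are wide, small preferences remain unresolved, and 0.85 has little support beyond acetate. Check the wash with a magnesium gradient on a small column.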